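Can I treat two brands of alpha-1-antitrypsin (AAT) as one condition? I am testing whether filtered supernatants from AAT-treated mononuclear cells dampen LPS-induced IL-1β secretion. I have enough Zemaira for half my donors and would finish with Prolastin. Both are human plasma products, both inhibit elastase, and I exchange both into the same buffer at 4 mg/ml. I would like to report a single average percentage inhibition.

Keep them separate, because you would probably be averaging an active treatment with an inactive one. Equal protein, buffer and elastase inhibition do not ensure equal amounts of free Cys232, which is what this effect follows. That cysteine is often capped by a disulfide. A reducing step, as in Zemaira's purification, is expected to uncap it, while buffer exchange cannot.

Expect thiol-rich material to lower IL-1β by roughly a quarter to a little over half, and thiol-poor Prolastin to do next to nothing. With ATP as the trigger the order flips, so those rankings don't transfer.

Assay every exchanged lot with a fluorimetric thiol kit. At your concentration, thiols per molecule = (sample thiol − blank, in µM) / 77. Then compare both products within each pilot donor and size the main experiment for the lot you will actually use, buying more thiol-rich material as needed.

The link rests on few donors, and causation is unproven. You can test it by selectively blocking the active product's thiol, or by reducing the inactive product, removing the reductant and seeing whether activity appears.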